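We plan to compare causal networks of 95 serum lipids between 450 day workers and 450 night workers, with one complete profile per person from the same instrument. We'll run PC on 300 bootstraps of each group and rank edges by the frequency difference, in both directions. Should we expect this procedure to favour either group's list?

Comparing what is detected in two datasets can mislead when one supplies more observations. Weak shared edges then surface mainly in the bigger set and look exclusive to it. In that case you would bootstrap both at full size to find the bigger set's own edges, but subsample it to find the smaller set's.

You have 450 complete profiles on each side, so neither has that advantage, and I expect no tilt from the procedure. Drawing 450 of 450 without replacement would merely return the original data.

Go ahead with ordinary bootstraps of 450, using the same PC settings for both groups. Rank day-only edges by day frequency minus night frequency, and reverse the subtraction for night-only edges.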